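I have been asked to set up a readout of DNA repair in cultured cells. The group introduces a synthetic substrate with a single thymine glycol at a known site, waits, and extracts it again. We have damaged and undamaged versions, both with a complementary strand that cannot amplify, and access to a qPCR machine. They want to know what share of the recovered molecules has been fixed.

What I need most is for unrepaired molecules to amplify badly. Stopping a primer short of the lesion relies on a leaky block and leaves several percent apparent repair. So I will run the primer over the site, with its penultimate A facing the glycol and its last base one position beyond. That sounds as though it would bridge the damage, yet it should delay amplification by about five or six cycles.

The enzyme has to be non-proofreading Taq, since proofreading shrinks the delay to around one cycle.

This placement rests on a single sequence context, so I will try endings from −1 to +2 on our pure templates and take the biggest gap with an efficient control. I will add touchdown cycling from 64 to 60 °C and titrate from 1 attomole to 1 femtomole.

For the arithmetic, I subtract the Ct of a lesion-free amplicon on the same molecule, then the undamaged control's corresponding difference, giving ΔΔCt. Assuming doubling, f = 2^(−ΔΔCt). I will report (f − b)/(1 − b), where b is f for untreated damaged substrate, once known mixtures read correctly.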